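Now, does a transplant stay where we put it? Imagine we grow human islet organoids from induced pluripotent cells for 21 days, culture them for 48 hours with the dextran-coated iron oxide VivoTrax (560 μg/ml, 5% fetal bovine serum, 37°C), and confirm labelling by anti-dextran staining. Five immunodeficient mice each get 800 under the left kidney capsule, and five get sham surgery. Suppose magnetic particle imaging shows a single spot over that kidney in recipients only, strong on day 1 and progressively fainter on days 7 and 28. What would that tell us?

Magnetic particle imaging detects superparamagnetic particles, with essentially no background from tissue. A spot over the left kidney in recipients, absent after sham surgery, can therefore be attributed to the transplanted label. The question is how faithfully that label represents the organoids.

One risk is that iron outlasts the cells that carried it. Anti-dextran staining confirms that particles are associated with the organoids, but some may be stuck to surfaces or matrix, and dying cells can pass theirs to local macrophages. To mislead about location, the organoids would have to depart while leaving their iron behind. That is unlikely for multicellular clusters confined beneath the capsule of an immunodeficient mouse. Death in place is much more plausible, since grafts commonly lose cells before they acquire a blood supply, so the spot cannot establish viability.

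A second risk is unseen escape. A displaced clump containing a substantial share of the 800 organoids should produce another spot, provided that it lies within the field of view and far enough away to be resolved. Scattered cells could fall below detection, but they would not change the conclusion about the bulk of the graft.

The fading also needs care. Over four weeks, particles are exported, cleared and degraded into forms of iron that give almost no signal. These processes could produce a large decline even in a healthy graft, so fading need not mean migration or proportional cell loss.

The result would show that the labelled transplant was delivered to the left kidney and that its detectable label remained there for 28 days, with no sign of gross relocation. The likeliest reading is that the graft stayed where it was put. How much remains alive is a separate question, requiring histology for insulin and a human marker, or measurement of human C-peptide.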